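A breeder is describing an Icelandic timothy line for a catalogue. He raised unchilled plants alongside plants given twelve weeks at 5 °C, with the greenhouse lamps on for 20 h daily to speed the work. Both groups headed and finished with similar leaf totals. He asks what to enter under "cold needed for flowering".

The 20 h day matters most here. Such long days can substitute for cold in northern timothy, so both groups could head despite needing cold at 16 h. Matching leaf totals cannot settle this, because they often barely move even when chilling determines flowering.

Hence he should compare chilled and unchilled plants at 16 h for about 100 days, recording heading and distinguishing generative tillers from stems with vegetative tips. If only chilled plants head, he enters "cold-requiring at 16 h". If cold merely advances or increases heading, he enters "facultative at 16 h".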